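Macrophages dosed with the plant compound galangin can shine through the red filters used to measure fluorescent parasites inside them. Retained compound is probably responsible. The light is scored as living parasites, so the drug seems less potent than it is.

Similarly, an injured cochlea can brighten under a two-photon microscope without any calcium indicator, probably as cells shrink and change its optics. Calcium responses then look larger and wider. In both cases, unrelated light enters the reporter's channel and varies with the experiment itself.

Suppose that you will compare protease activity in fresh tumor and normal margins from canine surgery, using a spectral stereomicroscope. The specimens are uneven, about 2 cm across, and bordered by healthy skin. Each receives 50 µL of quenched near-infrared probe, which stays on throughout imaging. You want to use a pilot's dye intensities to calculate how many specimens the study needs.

Those intensities include reagent that has not reacted, and an uneven extra source distorts both a difference and its scatter. Like retained galangin, intact probe adds light of its own. Like the cochlear signal, that light varies with place and time. Margins could look active and pools could pass for biological variation, spoiling your sample size.

A probe-free control would miss this background. However, intact probe can have its own spectrum, allowing it to be unmixed. That is known for one Cy5 probe, so test yours in the pilot.

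1. Record the bare stage and each specimen's autofluorescence.
2. Record intact probe on healthy skin immediately after application.
3. Record activated probe on tumor at its peak, and subtract matching autofluorescence from both probe spectra.
4. If their normalized shapes differ more than replicates do, unmix all four components and calculate specimen numbers from the activated one. Otherwise, use one dye spectrum with baseline subtraction and an inhibitor control.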